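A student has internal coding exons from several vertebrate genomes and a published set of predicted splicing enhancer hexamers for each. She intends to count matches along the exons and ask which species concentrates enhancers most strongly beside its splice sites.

Such counts arise from matching sequence to statistical predictions, so they reflect the predictor as well as the exons.

**Why might a species' own set mislead her?**

It may capture something other than typical enhancers. Most zebrafish RESCUE-ESE hexamers are high in C, low in A, and encode amino acids that are scarce near zebrafish boundaries, although those boundaries resemble mammalian ones. Enrichment will probably look weak or reversed, even relative to exon cores.

**What should she check before counting?**

She should compare the composition of shared and private motifs with coding sequence and verified enhancers, which are often A-rich. She should also regress each amino acid's frequency on boundary distance, then rank-correlate those slopes with its codons' overrepresentation in the set. A credible set gives a negative correlation.

**What if one set has odd composition and a positive correlation?**

Provided the species' slopes agree, she should scan them all with common sets that pass the same test and report suspect motifs separately. Those motifs might still be real enhancers for weak splice sites.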